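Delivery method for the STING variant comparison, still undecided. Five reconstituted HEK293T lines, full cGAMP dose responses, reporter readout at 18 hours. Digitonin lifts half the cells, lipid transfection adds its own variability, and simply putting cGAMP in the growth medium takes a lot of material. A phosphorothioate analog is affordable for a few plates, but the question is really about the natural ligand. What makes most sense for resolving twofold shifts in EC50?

I'd use natural cGAMP with a gentler digitonin pulse. Permeabilization largely bypasses transport, whereas EC50s from addition to the medium also reflect import and degradation. The phosphorothioate analog could rank the variants differently, so it won't settle your question.

The detachment is probably fixable. Seed on poly-D-lysine, aim for 70 to 80% confluence, and titrate digitonin from about 2 to 10 µg/mL for 10 minutes at 37°C. A standard buffer is 50 mM HEPES pH 7.0, 100 mM KCl, 3 mM MgCl2, 85 mM sucrose, 0.1 mM DTT, 0.2% BSA, 1 mM ATP and 0.1 mM GTP. Replace it gently with warm medium. Choose the lowest digitonin concentration that gives a strong response with an intact monolayer, and use one batch throughout.

Run ten threefold dilutions from about 30 µM plus a digitonin-only control, then narrow to twofold steps around the midpoints. At 50 µL per well, this takes little material. Use triplicates, put the reference line on every plate, and normalize to a constitutive reporter or viability. Fit log EC50 with a free maximum for each variant and compare with that day's reference. Plan on four to six independent days, and check that STING expression is similar, since abundance alone can shift EC50.

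Before committing, run the reference line as two independently prepared curves on three days. If the paired EC50s agree within about 1.3-fold, twofold shifts should be resolvable.

If the cells still lift, permeabilize them in suspension, wash, and then plate. Failing that, stably express the importer SLC46A2 and add cGAMP to the medium, which lowers the dose needed and suits a larger screen, provided importer levels match across lines. For that route, switch to 10% charcoal-stripped FBS, which can lack the ENPP1 activity that destroys cGAMP in ordinary serum. Check that cGAMP survives 18 hours in cell-free medium made with your lot.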